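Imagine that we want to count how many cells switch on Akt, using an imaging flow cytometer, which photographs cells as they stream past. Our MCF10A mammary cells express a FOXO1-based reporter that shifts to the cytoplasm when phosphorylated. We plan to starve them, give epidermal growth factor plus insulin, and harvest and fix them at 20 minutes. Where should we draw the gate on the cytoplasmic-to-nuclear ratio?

No gate will rescue that sample. In these starved cells, with this stimulus, the reporter becomes Akt-specific only after about an hour. Changing the instrument doesn't change that, so you can't call your 20-minute positives Akt-active.

Collect later samples instead. Pretreat matched cultures for half an hour with vehicle, MK2206 or ipatasertib, titrating both Akt inhibitors, and see when each drug suppresses the shift. Then harvest within that period, beyond the first hour, and draw your gate against the inhibited cells.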